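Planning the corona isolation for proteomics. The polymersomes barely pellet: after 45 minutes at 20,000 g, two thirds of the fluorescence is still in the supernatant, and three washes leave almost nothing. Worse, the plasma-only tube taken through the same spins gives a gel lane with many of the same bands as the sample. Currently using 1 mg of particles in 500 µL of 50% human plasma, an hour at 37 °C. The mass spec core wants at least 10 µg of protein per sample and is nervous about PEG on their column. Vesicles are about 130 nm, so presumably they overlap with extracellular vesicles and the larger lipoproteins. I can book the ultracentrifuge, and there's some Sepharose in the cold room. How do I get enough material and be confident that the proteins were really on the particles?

I'd stop pelleting and use size exclusion, with a density step if the background demands it. Polymersomes are mostly water and sediment poorly, while your spins collect plasma aggregates and vesicles.

Check that the Sepharose is CL-2B or CL-4B and pack a 10 mL column in PBS. Preclear the plasma at 20,000 g for 30 minutes, incubate as before, load 500 µL and collect 0.5 mL fractions. Pool the early fluorescent peak and concentrate on a 100 kDa filter, checking fluorescence recovery.

Extracellular vesicles and large lipoproteins will coelute, so process identical fractions from plasma alone. If that lane remains strong, book the ultracentrifuge and try flotation through 5 to 30% iodixanol at 100,000 g overnight, first running particles and plasma separately to see whether they resolve. If they overlap, biotinylated polymersomes captured on streptavidin beads are the fallback.

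PEGylated particles bind little protein, so measure a pilot by micro BCA against a particle-only blank, then scale particles and plasma together, perhaps fivefold across several columns. To remove PEG, run the sample about 1 cm into an SDS gel and submit the washed slice, agreeing this with the core beforehand.

Submit at least three independent preparations with matched plasma-only controls, compared by equal starting volume. Count only proteins reproducibly enriched over those controls as corona.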